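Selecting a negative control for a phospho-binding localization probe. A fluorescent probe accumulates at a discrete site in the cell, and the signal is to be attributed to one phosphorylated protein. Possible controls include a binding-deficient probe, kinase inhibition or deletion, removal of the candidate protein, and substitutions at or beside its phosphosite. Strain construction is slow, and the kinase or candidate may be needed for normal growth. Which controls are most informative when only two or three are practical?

Choose a binding-deficient probe and a nonphosphorylatable alanine substitution in the candidate, ideally at its native locus. The first shows that localization needs the phospho-binding pocket, and the second ties it to that protein's site. Check that both mutants are expressed normally and that the candidate still localizes.

If the phosphosite is essential, express the alanine version while briefly depleting the wild type. Altering a neighboring recognition residue, such as +3 for many FHA domains, is an unreliable negative control even if phosphorylation survives. Contacts outside the motif or a high local concentration of sites may keep the probe there, so persistent signal would not exclude the candidate.

Brief kinase inhibition is the best third control when a selective inhibitor exists, since it needs no new strain and acts before growth suffers, though it cannot identify the substrate. Deleting the kinase or candidate is harder to interpret because the structure itself may be disrupted. If the site is unknown, deplete the candidate briefly and follow an independent marker of that structure.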